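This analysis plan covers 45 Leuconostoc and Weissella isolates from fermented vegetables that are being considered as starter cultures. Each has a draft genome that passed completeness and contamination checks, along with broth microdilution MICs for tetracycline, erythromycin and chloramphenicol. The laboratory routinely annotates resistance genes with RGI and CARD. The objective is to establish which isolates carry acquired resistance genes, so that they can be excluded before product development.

**Rationale.** Default RGI output omits hits below a gene-specific bitscore cutoff. A complete gene can miss that cutoff even at about 99% protein identity, so an empty report could wrongly clear a carrier. The essential safeguard is to recover these Loose hits and assess their identity and coverage.

1. **Search.** We will process all assemblies with `rgi main --include_loose`, replacing earlier default runs. We will not substitute `--include_nudge`, which promotes hits of at least 95% identity regardless of length.

2. **Filtering.** Protein homolog hits will be retained at 80% identity or above and 80–120% of reference length, provided the alignment covers most of the reference. Strict hits will face the same filter, since they can have low identity.

3. **Threshold review.** We will sort hits by identity and look for a gap between close matches and background. Intermediate hits, and those with `Best_Hit_Bitscore` slightly below `Pass_Bitscore`, will be examined individually.

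4. **Second search.** Every assembly, including those with no retained hit, will be screened with ResFinder, with imperfect matches kept.

5. **Calling.** Intact genes supported by both tools will be scored as present. Direct alignment will settle conflicts. Neighbouring mobility genes and GC content unlike that of the genome will be recorded as support for acquisition.

6. **Phenotypes.** Calls will be compared with MICs. Unexplained resistance will prompt a search of the annotation and accessory genes, with candidates listed separately. Point mutations will require their own analysis.

7. **Reporting.** Negative results will read "not detected", accompanied by thresholds and software and database versions.

**Limitations.** The filters have not been validated, and the evidence for missed genes is too narrow to predict their frequency in these genera. Cutoffs and defaults also change between releases, so we will test the pipeline on a known variant carrier if one is available. A sequence match alone does not establish function.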